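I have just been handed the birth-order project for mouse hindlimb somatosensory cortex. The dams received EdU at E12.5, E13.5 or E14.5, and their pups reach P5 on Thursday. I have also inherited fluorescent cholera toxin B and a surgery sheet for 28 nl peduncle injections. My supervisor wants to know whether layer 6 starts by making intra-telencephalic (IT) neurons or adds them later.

Ordinarily I would trace the peduncle and call the dark cells IT, but that volume mostly catches E13.5 neurons. The E12.5 cohort would stay dark despite being non-callosal, and I could get the order backward.

I need positive evidence, so on Thursday I will saturate the corpus callosum while the transient IT axons are still there. At P10 I will verify the fill and calculate, in the opposite hemisphere, what share of each excitatory EdU cohort carries tracer. Some pups will also get a second color in the peduncle, and I will leave double negatives unassigned.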